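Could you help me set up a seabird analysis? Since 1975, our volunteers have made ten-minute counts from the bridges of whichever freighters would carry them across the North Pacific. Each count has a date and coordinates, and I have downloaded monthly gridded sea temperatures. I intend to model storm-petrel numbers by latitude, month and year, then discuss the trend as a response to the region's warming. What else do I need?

Establish first whether your observers sailed through warming water. Freighter tracks change with trade, and temperature differences across an ocean dwarf a few decades of climate change. A gradual shift along the same latitude could hide, reverse or exaggerate the warming. The evidence for this comes from Atlantic plankton sampling, so test the size and direction in your own record.

Look up the gridded temperature for each cell and month with a count, keeping the binning and weights of your bird model. Make a second table containing every cell and month in the region, narrowing the region if much of it is far from any voyage. Run an identical regression on both:

temperature = month effect + a × centered latitude + b × year + error.

The decisive comparison is between the two estimates of b, with their intervals. Close agreement supports your intended framing. Otherwise, graph voyage longitudes through time and repeat the regression using cells visited throughout. Should the mismatch persist, present the storm-petrel trend for the surveyed waters without crediting regional warming. Later volunteers may simply have crossed different habitat.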